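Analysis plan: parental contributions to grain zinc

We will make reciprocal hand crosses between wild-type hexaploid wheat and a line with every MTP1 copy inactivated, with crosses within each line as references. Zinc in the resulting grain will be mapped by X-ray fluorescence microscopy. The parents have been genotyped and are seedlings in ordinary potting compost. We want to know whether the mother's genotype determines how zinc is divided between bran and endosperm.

Compost-grown knockouts will probably fail in both crossing directions, because ordinary zinc levels poison their anthers and carpels. Merely halving soil zinc is unlikely to suffice.

We will therefore wash all parental seedlings' roots clean, transplant into equal volumes of sand and perlite, and give complete feed containing only 0.005 µM ZnSO₄ three times weekly through maturity. Because this remedy has had little testing, we will confirm black iodine staining of pollen and seed set on selfed ears. Bran-to-endosperm zinc ratios will be compared with mother plants as replicates, and conclusions restricted to low zinc supply.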